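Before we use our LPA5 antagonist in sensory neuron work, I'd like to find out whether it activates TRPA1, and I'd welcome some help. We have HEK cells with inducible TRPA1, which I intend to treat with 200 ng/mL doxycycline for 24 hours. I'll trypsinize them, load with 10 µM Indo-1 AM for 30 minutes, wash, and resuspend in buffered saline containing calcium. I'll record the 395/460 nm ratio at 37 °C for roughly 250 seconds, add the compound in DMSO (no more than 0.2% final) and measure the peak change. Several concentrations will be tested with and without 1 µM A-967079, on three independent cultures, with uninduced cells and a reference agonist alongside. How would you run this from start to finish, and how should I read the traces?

Let's follow a cell through the day. It spends 24 hours making TRPA1, then meets trypsin, which can trigger protease-activated receptors and a calcium transient. Could it still be desensitised when we record? Loading and washing give it over half an hour to recover, so that is unlikely, and our reference agonist checks it directly.

Next it meets DMSO, at up to about 28 mM. Solvent effects on calcium generally need percent levels, so 0.2% should do little, and matched vehicle will show any mixing blip. Finally, our compound sits under ultraviolet light, where its own fluorescence could shift the ratio. That would appear in uninduced cells too, so it shouldn't pass for TRPA1 activation.

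The plan is sound, so we induce, trypsinize briefly, quench, load for 30 minutes and wash. We allow about 20 minutes for de-esterification in saline with 1 to 2 mM calcium, keeping cells dark at room temperature and using them within roughly an hour. Each fresh aliquot gets a few minutes stirring at 37 °C, with A-967079 or vehicle. Exciting near 350 nm, we record 50 seconds of baseline, add compound and follow the remaining 200 seconds. We try roughly 0.1 to 30 µM as solubility allows, covering our neuronal dose at constant DMSO. Allyl isothiocyanate, around 30 to 100 µM, checks separate aliquots at the start and end, and ionomycin confirms dye response.

We then plot peak minus baseline, vehicle-subtracted, relative to the reference. Real calcium raises 395 nm emission and lowers 460 nm. A concentration-dependent rise in induced cells, suppressed by A-967079 and largely absent without induction, means TRPA1 activation, though high concentrations may partly overcome the block. An equal, unblocked rise in both populations is independent of TRPA1. Flat traces with a strong reference response mean no detectable agonism over that range.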